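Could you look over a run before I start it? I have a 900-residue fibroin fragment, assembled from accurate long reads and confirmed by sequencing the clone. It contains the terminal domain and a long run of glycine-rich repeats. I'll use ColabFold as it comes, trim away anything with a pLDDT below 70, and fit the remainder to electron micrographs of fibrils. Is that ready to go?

Repetitive genes invite fears of misassembly, but your long reads and sequenced clone deal with that. I am more concerned that you are cutting by a confidence score, which partly reflects how much evidence the program received. Any region shortchanged at the search stage is liable to be removed, whatever its real shape.

Your repeats are exposed to this. The default MMseqs2 search can leave them practically unaligned, probably because it suppresses biased matches, and they then tend to appear as low-confidence coil. You would trim off the very region that may build the fibril.

Before excluding anything, inspect the alignment depth along the fragment and rerun the search with Jackhmmer, leaving the repeats unmasked. Combine hits from UniRef90, small BFD and MGnify, using 50% coverage and 20% identity as starting minimums. This can yield a far deeper alignment and a consistent fold, though experience is limited to one silk protein. If the repeats gain depth and the five new models share a topology, keep it even at a pLDDT near 50, and compare its overall dimensions with your fibrils.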